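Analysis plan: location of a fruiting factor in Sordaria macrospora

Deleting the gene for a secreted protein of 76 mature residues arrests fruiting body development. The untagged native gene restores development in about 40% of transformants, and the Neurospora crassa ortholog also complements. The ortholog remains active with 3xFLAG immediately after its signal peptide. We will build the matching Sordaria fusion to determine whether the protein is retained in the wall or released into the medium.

We will allow for the new fusion having no activity. Orthologs that replace each other can differ in terminal packing, charge and processing, so an insertion harmless to one may disable the other. Evidence is too limited to assign this a probability.

Three native constructs will therefore be built together: the planned fusion, a single Strep tag at that site, and a C-terminal fusion. The tagged Neurospora strain will be maintained.

Pilot size follows n = ln(0.05)/ln(1 − p), rounded up. With untagged rescue frequency p = 0.4, six lines per construct give a 95% chance of at least one rescuer, assuming unchanged activity.

The primary outcome is mature fruiting bodies per plate, compared with wild type, deletion and untagged complement. Correct localization will not count as evidence of activity. Only rescuing constructs advance, and any whose lines repeatedly secrete intact protein without rescue will be replaced.

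If all native fusions fail, we will image the tagged ortholog and report it as a surrogate. Either way, we will verify location by immunoblotting wild-type fractions for untagged protein, with compartment markers and a cytosolic rupture control.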